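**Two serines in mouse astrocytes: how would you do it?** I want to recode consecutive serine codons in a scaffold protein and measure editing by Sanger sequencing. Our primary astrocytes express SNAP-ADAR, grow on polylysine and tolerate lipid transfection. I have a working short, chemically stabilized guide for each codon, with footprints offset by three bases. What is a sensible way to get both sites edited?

**Best answer.** Both of your tools need nearly the same stretch of one molecule. How much that matters depends on how long each stays. Something can survive for days in a cell yet spend only moments on its target, and if its work persists, a second visitor can use the same place.

Your guides are the visitors, and the edits are what persists. Treating them as permanent occupants would probably exaggerate their rivalry and cost you weeks developing a dual-site guide.

In HeLa cells, such guides seem to edit and move on, so overlapping ones can work together. For astrocytes that is only a suspicion, but it is cheap to test. Put both existing guides in one transfection mix, each at its validated dose. Alongside, pair each with a non-overlapping guide that also recruits the enzyme, keeping the total dose equal. Sequester leftover guides with complementary DNA before reverse transcription, and compare G/(A+G) at each site. The yields should match. Try staggering or redesign only if the overlapping pair does worse.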